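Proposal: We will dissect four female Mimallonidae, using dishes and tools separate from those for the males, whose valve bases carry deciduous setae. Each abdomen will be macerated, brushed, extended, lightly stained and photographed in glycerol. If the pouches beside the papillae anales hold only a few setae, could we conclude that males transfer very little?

Review: Contamination at the bench is the obvious concern, but your separate equipment answers it. I am more troubled that loose material must last through several manipulations before anyone records it. Preparation removes weakly held things along with its intended target, and their absence then looks natural. An enzyme used to harvest cultured heart cells probably also strips the dish's adhesive coating, so that productive tissue seems exhausted.

Your equivalent is extension, which alone can expel most of a pouch's setae. How often is unknown, as the evidence is thin, but a full pouch could reach your camera nearly empty, and you would understate transfer.

The conclusion therefore would not follow. Photograph the terminalia submerged and still retracted, dorsally and ventrally, before any brushing or flushing. Extend slowly under the microscope, save whatever emerges in a labeled microvial for each side, and repeat the views. Then compare those setae with the male's and the female's own in length, thickness and shape. A match to the male would suggest transfer.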